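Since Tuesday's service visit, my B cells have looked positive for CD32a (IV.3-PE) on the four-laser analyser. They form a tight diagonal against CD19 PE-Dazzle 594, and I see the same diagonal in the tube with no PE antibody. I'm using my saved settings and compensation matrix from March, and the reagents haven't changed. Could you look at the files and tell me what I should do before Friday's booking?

This is almost certainly PE-Dazzle 594 spilling into PE, because the March matrix no longer fits the serviced instrument. I can't see your files here, but a diagonal without PE antibody cannot be CD32a staining.

Before Friday:

1. Ask what was adjusted, confirm the correct PE and Dazzle filters are fitted, and run instrument QC.
2. Reset the gains, then record unstained cells and fresh single stains using your actual CD19 vial.
3. Recalculate compensation and check your no-PE tube, where B cells should sit level with CD19-negative lymphocytes.
4. If the diagonal persists, try a fresh CD19 vial to exclude tandem breakdown, then call the engineer.

Files acquired since Tuesday can usually be rescued with new controls recorded at those same settings, so collect these before changing any gains.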